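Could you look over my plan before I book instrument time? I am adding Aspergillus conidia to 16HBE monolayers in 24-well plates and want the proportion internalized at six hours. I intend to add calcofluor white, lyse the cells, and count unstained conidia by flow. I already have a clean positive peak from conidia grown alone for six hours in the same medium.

Book the confocal microscope. In epithelial coculture, conidia can stain faintly without ever entering a cell, so a gate based on your clean peak could overstate uptake severalfold. Matching the time and medium does not reproduce the cells' influence.

Label the conidia before adding them. At six hours, fix the monolayers and stain with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). Acquire full-depth z-stacks, and accept a conidium as internal only when orthogonal views place it wholly within the membrane outline. Report internal conidia as a percentage of internal plus surface-bound conidia.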